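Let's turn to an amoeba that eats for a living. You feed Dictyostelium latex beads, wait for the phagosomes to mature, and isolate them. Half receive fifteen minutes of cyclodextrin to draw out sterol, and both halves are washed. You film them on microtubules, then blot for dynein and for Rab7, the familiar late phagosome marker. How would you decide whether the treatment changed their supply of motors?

Count the beads first. Read optical density at 600 nm against a bead standard curve, load equal numbers, and compare dynein directly. Why not divide by Rab7? Because a recruiter can leave while its motor stays. On macrophage phagosomes, expect extraction to take about half the Rab7 and flotillin, so unchanged dynein appears doubled. Your movies can't count motors either, since dynein can lose its clustering and transport can fail with every motor still aboard. Laboratories disagree about retention, so measure each protein per bead in your amoebae, and stain for clusters.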